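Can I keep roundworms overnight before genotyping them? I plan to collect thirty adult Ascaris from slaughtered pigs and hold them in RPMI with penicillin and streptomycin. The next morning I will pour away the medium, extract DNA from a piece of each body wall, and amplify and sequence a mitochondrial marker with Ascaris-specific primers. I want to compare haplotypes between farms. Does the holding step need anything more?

Best answer: No, your plan is fine. It would be different if you were collecting extracellular vesicles from that medium. Mycoplasma can persist through penicillin and streptomycin, escape routine plating and end up in the vesicle fractions, so that work calls for ciprofloxacin and a mycoplasma test on each daily harvest. You are throwing the medium away and reading a worm sequence from tissue, and mycoplasma cannot supply that sequence. Keep your usual antibiotics, include the normal extraction blank and no-template control, and go ahead with the genotyping.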